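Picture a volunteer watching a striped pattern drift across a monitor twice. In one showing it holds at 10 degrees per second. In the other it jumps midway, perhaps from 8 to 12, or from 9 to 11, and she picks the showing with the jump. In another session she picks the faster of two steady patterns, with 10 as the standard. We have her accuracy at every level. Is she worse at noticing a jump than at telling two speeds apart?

Score her jump threshold as (final speed − 10)/10, and compare it with (test speed − 10)/10 at the same accuracy. Why? She can recognise the 8-to-12 showing simply because it finishes at 12 while the other finishes at 10. That is a difference of 20%. Count the whole jump and you call it 40%. Divide by the initial 8 and you call it 50%, although her eyesight hasn't changed. When a jump straddles the steady speed, counting all of it makes an equally sensitive viewer look about 1.4 to 2 times worse, depending on her strategy.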